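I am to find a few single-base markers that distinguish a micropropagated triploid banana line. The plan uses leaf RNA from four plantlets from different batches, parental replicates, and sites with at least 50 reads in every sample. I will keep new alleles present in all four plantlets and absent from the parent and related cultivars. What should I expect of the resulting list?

Most people would worry about missing an allele carried on one copy in three, but 50 reads makes that unlikely at ordinary expression ratios.

I pause longer over the all-or-nothing filter, since these lose real cases that are weak or patchy. A strict significance cutoff does this in gene network analysis, dropping causal genes that the network step cannot restore. If I were hunting large deletions, chimerism and differences among plantlets could cost me even the line's dominant event.

But the harm requires that I want those patchy cases, and I am after identification markers. A base change missing from one of my four plantlets is already a poor marker. Agreement across three or more batches is the right test for this job. I expect a conservative list whose members mostly hold up, so I'll run the filter as written and do the routine validation in independent plants.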